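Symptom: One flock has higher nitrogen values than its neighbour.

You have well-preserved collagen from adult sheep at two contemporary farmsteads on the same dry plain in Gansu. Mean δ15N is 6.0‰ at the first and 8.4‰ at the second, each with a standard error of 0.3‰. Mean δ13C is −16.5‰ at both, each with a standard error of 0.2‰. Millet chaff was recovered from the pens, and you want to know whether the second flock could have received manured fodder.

Diagnosis: A direct comparison of the flocks is appropriate here.

That comparison can mislead when the group with higher δ15N also ate more C4 plants. Wild C4 herbs may be naturally enriched over C3 herbs growing with them, by about 2.3‰ in semi-arid northern China and roughly 1–5‰ from species to species. Grazing alone can then lift both isotope values, and the offset, multiplied by the difference in C4 intake, has to come off first. These flocks have matching δ13C, so that difference is absent.

Procedure:

1. Confirm the dietary match. Calculate the C4 fraction as (sample δ13C − C3 end member) / (C4 end member − C3 end member). Illustrative collagen end members of −21‰ and −7‰ give about 0.32 for each flock. Any offset multiplied by 0.32 − 0.32 is zero, so apply no correction.
2. Take the ordinary difference in δ15N, which is 8.4 − 6.0 = 2.4‰.
3. Combine the standard errors as √(0.3² + 0.3²), giving about 0.42‰. An approximate 95% interval is 1.6–3.2‰. Use a t interval if you have few animals.
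4. Report that the second flock is clearly enriched and that manured fodder is a candidate. As always, drier or dung-enriched pasture, different forage species and physiological effects can also contribute.
5. Seek independent support by measuring charred crop remains from both farmsteads. Higher crop δ15N at the second would strengthen the case, and contemporary wild herbivores would show the unmanaged background.

If you later add a flock with different δ13C, revisit the first step. Evidence for the wild offset is inconsistent, and it may shrink or reverse in other vegetation, so check it by sampling C4 and C3 herbs together on unmanured land. For the present two flocks, the 2.4‰ stands as measured.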